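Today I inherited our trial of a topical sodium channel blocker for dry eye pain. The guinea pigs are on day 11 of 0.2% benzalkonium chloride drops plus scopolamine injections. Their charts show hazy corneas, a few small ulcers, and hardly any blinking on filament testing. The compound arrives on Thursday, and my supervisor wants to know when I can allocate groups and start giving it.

Thursday is too soon, since I can't measure relief in a numb eye. Nor should I assume the nerves are permanently lost. This injured stage normally gives way to hypersensitivity by day 21, even with dosing unchanged. I'll have the veterinarian assess the ulcers today and, welfare permitting, carry on. On day 21 I'll take baselines, allocating only if the eyes are largely healed, still dry, and more sensitive than controls. Both inducing agents continue through treatment. The evidence for that date is thin, so I'll retest later if necessary.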